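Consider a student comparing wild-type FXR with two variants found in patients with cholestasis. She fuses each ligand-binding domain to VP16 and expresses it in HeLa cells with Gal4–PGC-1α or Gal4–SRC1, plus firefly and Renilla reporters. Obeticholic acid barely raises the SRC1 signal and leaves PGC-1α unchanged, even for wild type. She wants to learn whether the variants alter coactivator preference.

Her first move should be to cotransfect RXRα carrying neither Gal4 nor VP16. The partner looks dispensable because Gal4 anchors the complex to DNA. Without it, however, even a potent agonist can show no PGC-1α recruitment, and weaker bile acids can appear unable to recruit SRC1. A plausible, unproven explanation is that dimerization supports coactivator binding and endogenous RXR runs short.

In 96-well format, she should titrate around 5 ng RXRα plasmid per well, including zero and topping up with empty vector. Each coactivator is tested with vehicle, a strong agonist and a weak one, added at 24 hours and read at 48. Induction is the treated firefly/Renilla ratio divided by the vehicle ratio for that mix. This pilot matters because the requirement may differ among cells and constructs.

The smallest dose giving dependable wild-type induction then serves for every variant. Empty VP16 with RXR checks FXR dependence. If a variant loses signal, pairing its VP16 fusion with Gal4–RXR tests dimerization separately. Her conclusions describe recruitment with RXR present, since RXR may itself contact the coactivator.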